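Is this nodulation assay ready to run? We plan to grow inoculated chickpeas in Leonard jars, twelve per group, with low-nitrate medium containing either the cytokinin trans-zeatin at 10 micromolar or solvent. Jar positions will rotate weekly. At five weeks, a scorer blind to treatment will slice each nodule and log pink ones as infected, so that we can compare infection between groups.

Your whole readout hangs on one marker keeping its meaning in an altered developmental state. Markers are often shared with things that nobody examined when the rule was made, and those get reported under the target's name. Neuroscientists meet this with Pitx3-eGFP, a fluorescent tag for mouse dopamine neurons that also lights up neurons with little or no dopamine machinery.

Your tag is pinkness, and the possible extras are pseudonodules, root outgrowths that cytokinins can trigger without bacteria. They would make zeatin look kinder to infection than it is, even to a blinded scorer.

I'd amend the plan first. With another cytokinin, benzylaminopurine, mature chickpea pseudonodules can show both pink centres and peripheral vasculature despite having no rhizobia. That rests on slim evidence, and zeatin may differ, so add uninoculated jars with and without zeatin. Section their structures alongside the experimental ones, whatever the colour, and stain with 0.05% toluidine blue, pH 4.4. Score large central cells with dark purple contents as infection. If several sections show only smaller cells with clear interiors, log the structure as uninfected, however pink it was.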